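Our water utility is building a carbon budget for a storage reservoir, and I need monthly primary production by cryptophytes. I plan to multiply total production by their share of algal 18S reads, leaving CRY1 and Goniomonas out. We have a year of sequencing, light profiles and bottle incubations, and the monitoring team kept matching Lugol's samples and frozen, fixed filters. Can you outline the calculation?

Your multiplier needs to come from chloroplast-bearing cells. Reads assigned to photosynthetic cryptophyte genera apparently include aplastidic relatives, sometimes in abundance, so your plan could credit carbon fixation to consumers. Their share changes through the year, which rules out a single discount.

1. Count and measure plastidic cryptophytes and the other phytoplankton for each date and depth. For each taxon, biovolume equals cells per milliliter times mean cell volume.
2. Establish plastid status on the filters using CARD-FISH, which fluorescently labels target cells. Apply the cryptophyte probe CryptoB, counterstain with DAPI, and score chloroplast autofluorescence. Include controls for specificity and pigment retention. Exclude aplastidic cells from the producers.
3. Estimate cryptophyte production as total production × plastidic cryptophyte biovolume ÷ total phytoplankton biovolume, then integrate over depth and month. This is approximate because it assumes equal production per unit biovolume.

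It is not yet known how widespread the hidden heterotrophs are. Plot your reads beside both cell counts, and look for months when reads stay high while plastidic cells are scarce.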